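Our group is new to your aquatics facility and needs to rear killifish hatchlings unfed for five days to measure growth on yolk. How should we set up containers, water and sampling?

I would rear them individually in six-well plates, with about 10 mL per well, in an incubator on a 12-hour light cycle. Confirm the species first, though. Five days is plausible for Fundulus, but annual killifish such as Nothobranchius furzeri hatch with little yolk and normally feed within a day, so you would mostly measure starvation. For those, measure yolk use in embryos or shorten the trial to a day or two. Either way, make sure your animal protocol covers withholding food, and label the plates so nobody feeds them.

Use freshly prepared, aerated water, because system water carries microorganisms they can eat. For Fundulus heteroclitus, artificial seawater at about 10 to 20 ppt and 22 to 25 °C works well. For Nothobranchius, use 27 to 28 °C and match the parents' conductivity. Replace about 80% daily with water at the same temperature, keep lids on, rotate plate positions and put a temperature logger alongside. Spot-check ammonia in the old water. If you need pooled samples, ten larvae in 200 mL is easier, with at least four containers per treatment, each counting as one replicate.

Start with larvae hatched within about four hours of each other, and spread each clutch across treatments. Record time since fertilization too, because killifish can delay hatching while continuing to use yolk. Move them with a wide-bore pipette. Photograph about 20 per treatment from the side, with a scale, on days 0, 1, 3 and 5, and measure standard length and yolk area. For mass, euthanize separate larvae on those days, rinse briefly in distilled water, dry at 60 °C to constant weight and weigh in pools of five to ten on a microbalance. Avoid fixation, which alters length and mass. Total dry mass will fall even as the body grows, so remove the yolk if you want tissue gain.

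Run a dozen larvae first to see when the yolk disappears, and end the main trial there if that comes before day five. Check their guts under a dissecting microscope too, and again at each sampling. Even in clean-looking water they may swallow biofilm or debris, though how much that adds in killifish is uncertain. If you see foreign material, count only earlier samples as growth on yolk, or try rinsed larvae, filtered water and fresh plates daily, then check again. Feed or euthanize any that become thin or lethargic.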